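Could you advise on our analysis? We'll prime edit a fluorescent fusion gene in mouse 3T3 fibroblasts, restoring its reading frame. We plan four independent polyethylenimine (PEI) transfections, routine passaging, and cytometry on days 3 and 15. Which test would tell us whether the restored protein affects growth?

Your comparison spans a growth period in which the groups differ in treatment dose as well as genotype. Whichever group is more burdened recedes, whatever the burden's source. Yeast bearing inherited transposon insertions similarly dwindle during regrowth, probably from the cost of transposon activity.

In PEI-transfected HEK293 cells, even neutral edits decline after about 72 hours, probably through delivery toxicity. I'd suspect that in fibroblasts too, so all four replicates could falsely incriminate your protein.

Sort positives and negatives, let them recover, mix them 1:1, and measure every three days for twelve days. Test the trend in those ratios. If you need more edited cells, use a gentler reagent or integrate a selectable editor under CAG rather than CMV, checking its expression before faulting the guide.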